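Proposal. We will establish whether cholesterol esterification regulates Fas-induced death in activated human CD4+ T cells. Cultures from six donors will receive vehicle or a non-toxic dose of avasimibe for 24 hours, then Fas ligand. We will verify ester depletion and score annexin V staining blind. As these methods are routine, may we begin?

Review. The controls ask whether the inhibitor does its intended job, but never whether it does anything else. A second biochemical action can leave cells healthy and still change their response to a challenge. Here any such change in Fas sensitivity would be recorded as evidence for esterification, inflating its role.

The concern is concrete, although the evidence is limited. In these cells avasimibe also suppresses glucosylceramide synthase, depleting plasma membrane hexosylceramide and raising ceramide. Ceramide is implicated in Fas signalling, so this could plausibly explain your whole result.

Please revise before starting. Measure both sphingolipids and free cholesterol along with the esters. Add a pactimibe arm, which should spare the synthase, at a non-toxic dose giving comparable ester depletion. Add another with the selective synthase inhibitor eliglustat, or use a knockout. D-PDMP alone would not do, since it disturbs lipid handling beyond the synthase. State in advance that you will favour esterification if pactimibe reproduces the change in death without moving sphingolipids, and selective loss of synthase activity does not.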